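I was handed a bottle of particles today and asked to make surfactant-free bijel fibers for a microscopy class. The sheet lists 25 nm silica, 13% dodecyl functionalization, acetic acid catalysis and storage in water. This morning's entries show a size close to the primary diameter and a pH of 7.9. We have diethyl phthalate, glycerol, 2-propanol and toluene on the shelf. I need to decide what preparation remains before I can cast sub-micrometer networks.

Most people would spin the particles down, move them into alcohol and cast. Is there any reason I shouldn't? That route disappoints when silica comes directly from acid grafting and three water washes, because it is still around pH 3. It then stays weakly ionized in alcohol and gives domains roughly ten times coarser. But this bottle read 7.9 today, which suits 13% dodecyl. There is nothing to correct, so I will take the ordinary route.

I will centrifuge and redisperse in 2-propanol twice, finishing at 30–40 wt% solids. Then I will mix a near-critical precursor with 16 wt% particles, using about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by liquid volume. I must count the alcohol that comes in with the particles.

Before mixing, I will check that the exchange has not aggregated them. After extruding into toluene, I will look through the full depth of a fiber on the confocal, since the class needs a fine core as well as a fine edge.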